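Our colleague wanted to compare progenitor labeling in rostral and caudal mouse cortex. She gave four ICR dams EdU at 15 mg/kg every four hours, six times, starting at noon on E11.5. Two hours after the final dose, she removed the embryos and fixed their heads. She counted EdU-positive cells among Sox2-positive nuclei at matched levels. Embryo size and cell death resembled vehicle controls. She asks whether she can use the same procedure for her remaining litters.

The detail that matters is that the embryos were fixed two hours after the last injection. This dosing regimen at E11.5–E12.5 can lose nearly all pups when pregnancies continue to term and the mothers must nurse. Those losses come through stillbirth and abandonment, and her experiment ends about a week before either could occur. She was right to set the interval for S-phase coverage, and she has no reason to move to six-hour spacing.

She should continue with the same six doses and collection time. For each region, she should divide EdU and Sox2 double-positive nuclei by all Sox2-positive nuclei, pooling several sections. She should then calculate the rostral minus caudal difference in each embryo and average by litter, because the dam is the unit that was dosed.

Damage to embryonic tissue remains relevant at any collection age, but her size and cell death checks address it and should accompany the remaining litters. The reported fractions will include daughters that inherited label. The procedure can go ahead unchanged.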